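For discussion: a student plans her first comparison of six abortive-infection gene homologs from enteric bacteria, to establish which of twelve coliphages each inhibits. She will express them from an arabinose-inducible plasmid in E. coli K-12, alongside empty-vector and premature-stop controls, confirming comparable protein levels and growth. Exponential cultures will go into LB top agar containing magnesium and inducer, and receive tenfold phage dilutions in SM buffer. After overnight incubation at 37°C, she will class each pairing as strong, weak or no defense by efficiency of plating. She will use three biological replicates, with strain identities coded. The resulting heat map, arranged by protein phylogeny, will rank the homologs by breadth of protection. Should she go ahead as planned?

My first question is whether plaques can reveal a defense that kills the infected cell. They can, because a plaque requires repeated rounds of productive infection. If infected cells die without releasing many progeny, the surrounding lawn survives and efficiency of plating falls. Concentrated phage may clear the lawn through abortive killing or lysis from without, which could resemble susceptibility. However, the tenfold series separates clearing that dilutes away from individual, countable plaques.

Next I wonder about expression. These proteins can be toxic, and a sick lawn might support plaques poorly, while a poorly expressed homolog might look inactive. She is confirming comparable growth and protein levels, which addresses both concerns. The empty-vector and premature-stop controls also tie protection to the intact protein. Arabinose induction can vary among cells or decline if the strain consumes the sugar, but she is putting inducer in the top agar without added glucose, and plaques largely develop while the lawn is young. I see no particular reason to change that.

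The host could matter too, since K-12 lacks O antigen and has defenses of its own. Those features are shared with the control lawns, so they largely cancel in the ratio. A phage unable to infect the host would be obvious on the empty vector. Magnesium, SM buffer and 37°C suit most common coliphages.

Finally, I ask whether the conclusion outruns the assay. A large drop in plaques demonstrates protection, but does an unchanged count demonstrate its absence? An infection releasing a fraction of its usual progeny may still spread far enough to be counted. Plating could therefore reproducibly miss partial defense, and a few such misses among twelve phages could change the order of the homologs. Measuring multiplication directly should expose them, because the shortfall compounds with each cycle.

I would have her add liquid infections for the whole panel before classing any pair. She should use roughly 0.001 phage per cell, sample after about three hours, before the controls level off, and titre on a defense-free host. Yield relative to the matched control should appear alongside plating efficiency, with "no defense detected" reserved for pairs negative in both.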